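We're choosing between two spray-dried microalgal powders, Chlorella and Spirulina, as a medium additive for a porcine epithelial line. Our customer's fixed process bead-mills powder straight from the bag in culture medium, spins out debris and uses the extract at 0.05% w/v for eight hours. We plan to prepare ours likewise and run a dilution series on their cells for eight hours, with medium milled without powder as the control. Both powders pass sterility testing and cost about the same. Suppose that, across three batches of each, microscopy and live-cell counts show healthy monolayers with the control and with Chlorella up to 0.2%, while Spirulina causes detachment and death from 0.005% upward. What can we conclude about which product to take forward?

Start with where the customer's dose falls. They use 0.05%, and Chlorella leaves the cells healthy at four times that, while Spirulina kills them at a tenth of it. That is a wide separation, repeated over three batches, so one bad bag or a small weighing error won't explain it.

Could the preparation be to blame? Milling can heat medium and shed material from the beads, but your milled control is healthy. Microbial growth is also unlikely, since both powders pass sterility testing and exposure lasts only eight hours. Algal pigments can distort colorimetric assays, but you are counting cells and seeing them detach.

Now consider what comes with each organism. Spirulina is grown in alkaline, salty liquor, and unwashed powder may carry some of it. Yet 0.005% is only 50 milligrams per litre, which should barely move the pH or osmolarity of buffered medium. A more potent residue from cultivation or processing remains possible.

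The two also break differently. Chlorella has a tough wall, whereas Spirulina ruptures easily, so equal weights may give very unequal amounts of extract. Chlorella could look gentle partly because more of it ends up in the pellet.

Would either possibility change your choice? It would matter if you were claiming that one organism is inherently more toxic. But the customer takes powder straight from the bag and mills it by a fixed process, which you have copied, using their cells and exposure time. Any residue or incomplete breakage will be there in their hands too. Washing the powders or equalising extraction would test something they will never use.

On those results, take Chlorella forward. I would be confident that it is the better tolerated product in this process, and you needn't find out why Spirulina fails before deciding. Just keep the claim to what you measured: this Chlorella powder caused no evident harm over eight hours at up to four times the working dose, which does not yet show that it benefits the cells.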